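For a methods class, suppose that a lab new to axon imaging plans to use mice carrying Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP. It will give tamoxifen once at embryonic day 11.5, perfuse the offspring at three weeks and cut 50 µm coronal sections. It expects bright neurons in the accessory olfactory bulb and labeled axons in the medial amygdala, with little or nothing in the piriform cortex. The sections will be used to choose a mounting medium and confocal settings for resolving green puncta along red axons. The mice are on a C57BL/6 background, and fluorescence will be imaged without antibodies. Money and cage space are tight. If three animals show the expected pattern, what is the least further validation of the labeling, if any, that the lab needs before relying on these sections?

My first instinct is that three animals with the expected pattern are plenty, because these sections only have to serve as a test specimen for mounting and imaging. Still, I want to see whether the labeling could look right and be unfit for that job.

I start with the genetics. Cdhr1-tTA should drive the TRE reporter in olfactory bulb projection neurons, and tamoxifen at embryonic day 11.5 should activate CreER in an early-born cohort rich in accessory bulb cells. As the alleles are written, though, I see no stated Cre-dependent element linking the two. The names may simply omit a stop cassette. Can the expected pattern tell me how selective the system is? Not by itself. A dark piriform cortex could mean that its input neurons were never tagged, or that they were tagged and this reporter shows them poorly. Three animals would not separate those readings, because all three carry the same reporter.

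But does the lab's decision depend on separating them? It is choosing a mounting medium and confocal settings, using the axons that it can see. Their size and brightness are what they are, whichever other cells were captured and whenever they were born. Another reporter line, another induction day or an untreated litter would spend scarce money on a question nobody is asking.

Could the visible signal be unfit for the job? It could if it were autofluorescence or bleed-through, so during the first imaging session I would look for distinct green puncta standing above background along red fibers. Whether each punctum is a synapse makes no difference to resolving it.

I would use these sections without further validation, and I am highly confident that they will serve as test specimens.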